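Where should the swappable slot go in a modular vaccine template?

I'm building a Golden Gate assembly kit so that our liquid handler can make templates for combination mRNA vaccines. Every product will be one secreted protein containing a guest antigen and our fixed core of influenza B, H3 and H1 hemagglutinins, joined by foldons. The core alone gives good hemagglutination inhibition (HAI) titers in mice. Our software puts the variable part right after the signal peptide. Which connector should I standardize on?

Most people would keep the default slot and insulate it with another foldon and a generous linker. That can still lower HAI against B, because B hemagglutinin now has a domain ahead of it. H3 can suffer too, even though its own junctions are untouched. Your kit would build that risk into every product.

Make the signal peptide and B hemagglutinin one fixed part, follow it with H3 and H1, and put the guest slot at the C-terminus. For the connector, use a foldon flanked by glycine-rich linkers, with a long one after the foldon. Three foldons in a chain are workable, but they do not let you shuffle antigens freely.

This default has only narrow support in mice, so validate each guest. Check full-length secretion, then immunize beside the bare core and compare geometric mean HAI titers for all three strains. With an unfamiliar guest, test both ends if you can afford it. When fusion costs potency, deliver the guest as a second mRNA in the same formulation.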